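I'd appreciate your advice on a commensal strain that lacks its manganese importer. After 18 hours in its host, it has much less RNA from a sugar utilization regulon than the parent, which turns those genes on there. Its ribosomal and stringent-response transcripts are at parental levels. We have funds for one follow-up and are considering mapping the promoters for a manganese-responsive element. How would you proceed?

Trigger an unrelated, culture-validated inducible reporter in both strains inside the host, just after entry and, separately, at 18 hours. Your mutant may have stopped inducing genes altogether, and normal relative transcript levels cannot rule that out.

Score positive cells over all independently labeled bacteria, setting the cutoff with vehicle controls, and check viability by plating. Provided the parent responds, a living mutant that answers early but not late is quiescent. Map promoters only if its late response holds. This concern comes from a single species in macrophages, so yours needs testing.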